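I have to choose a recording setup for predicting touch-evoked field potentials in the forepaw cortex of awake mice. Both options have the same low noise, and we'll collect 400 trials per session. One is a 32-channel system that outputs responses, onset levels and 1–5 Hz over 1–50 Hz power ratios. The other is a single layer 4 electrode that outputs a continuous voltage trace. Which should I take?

Signal quality would normally be the first concern, but the matched noise removes it.

The real difference is that one option builds in a definition from another experimental regime. If that definition misses what varies in mine, I get many copies of an incomplete measurement and no way back to the original.

The built-in band dates from anesthetized preparations. In awake barrel cortex it may sacrifice a third of the attainable prediction, probably because quiet and active waking differ up to about 20 Hz, and extra channels buy nothing. Forepaw cortex could differ, but I suspect that the larger system would make its responses look too random.

I'll take the single electrode, because its trace lets me tune the numerator in every recording. Using two prestimulus seconds, I'll vary the bottom edge upward from 1 Hz and the top edge from 5 to at least 40 Hz. Five-fold cross-validation on 280 trials will choose the band. Comparing it with 1–5 Hz on the last 120 should tell me whether the advantage carries over to this area.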